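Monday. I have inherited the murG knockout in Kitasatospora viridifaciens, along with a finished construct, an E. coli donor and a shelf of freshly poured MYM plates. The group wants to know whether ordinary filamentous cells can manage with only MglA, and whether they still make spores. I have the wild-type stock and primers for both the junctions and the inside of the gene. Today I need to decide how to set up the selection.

Most people would use those MYM plates and avoid sucrose, since it induces wall-deficient cells and the question concerns walled ones. But I could then get no deletions and wrongly call murG essential. Even with MglA available, this mutant can be unrecoverable on MYM, where it grows well once established.

So I will pour L-phase medium (LPMA), with its 20% sucrose, and select there at 30°C, adding apramycin at 50 µg/mL and nalidixic acid after roughly 20 hours. If mating is poor, I can mate on standard agar and move the cells over for selection. I will keep the plates for two weeks, with MYM and an mglA deletion as controls.

My restreaks must stay on LPMA too, because murG only leaves at the second crossover. Resistance is not proof in cells with several chromosomes, so backbone-sensitive candidates get a sensitive internal PCR. Clean ones go straight to MYM, before wall-free variants are selected, and I will score hyphae and spores about a week later. Suppressors have not been ruled out, so I want independent isolates.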